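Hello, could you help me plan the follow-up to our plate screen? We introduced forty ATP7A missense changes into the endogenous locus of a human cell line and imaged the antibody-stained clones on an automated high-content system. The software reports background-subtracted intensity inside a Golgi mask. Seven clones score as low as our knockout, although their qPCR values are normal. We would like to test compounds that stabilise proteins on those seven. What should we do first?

Run a Western blot on those seven before buying compounds, because they may have no shortage of protein. Your score measures ATP7A gathered in the Golgi. Once the endogenous protein spreads out, it becomes hard to distinguish from background, so enlarging the mask may not recover it. With normal RNA, I would expect faulty localisation ahead of degradation. That expectation comes from a small number of patient lines, so check every clone as follows.

1. Restain with your Golgi marker, treating one set of wells with the copper chelator bathocuproine disulphonate and another with copper. Put parental and knockout cells on each plate. Golgi staining that clears with copper means regulated trafficking, and staining that persists means trapping. Label clones that are dark in both as unresolved. Copper-loaded parental wells will show how low dispersed protein can score.

2. Blot equal amounts of total lysate from every unresolved clone next to both controls. This matters most, since lysis removes the influence of location. Clones with a normal band fail to concentrate ATP7A in the trans-Golgi network and belong in trafficking and retrieval experiments.

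3. Where the band is faint or missing, recheck transcript quantity and sequence RT-PCR products spanning the edited exon. Your qPCR could read normally even if that exon is skipped.

4. Where RNA passes both checks but protein is low, grow the clone at 30 °C and 37 °C and compare on a single membrane. An increase at 30 °C supports misfolding. These are your best candidates for stabilisers.

5. Assess activity by expressing each cDNA in yeast without Ccc2, confirming expression and scoring growth on iron-limited medium. This skips splicing, so it cannot show that your clones produce a working pump.

Finally, use fractionation or surface labelling before saying where any dispersed variant resides.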